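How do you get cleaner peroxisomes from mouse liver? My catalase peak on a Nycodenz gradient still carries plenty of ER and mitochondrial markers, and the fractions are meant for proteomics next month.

Clean up the load first, since carryover and overloading are the likeliest causes.

1. Homogenize fresh liver gently in cold, buffered 250 mM sucrose with 1 mM EDTA and protease inhibitors. Avoid magnesium, which aggregates membranes.
2. Clear at 600 g and 2,700 g for 10 minutes each, then pellet at 20,000 g for 20 minutes. Discard the fluffy microsomal layer and wash once.
3. Halve your gradient load and collect the dense side of the catalase peak.
4. Pool by blotting for PMP70, calnexin and VDAC.

If contamination persists, reband on 20 to 40% iodixanol, or try anti-PMP70 immunoisolation if you can spare the yield. Some ER is physically tethered and will remain, so submit neighbouring fractions too and identify residents by their profiles across the gradient.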